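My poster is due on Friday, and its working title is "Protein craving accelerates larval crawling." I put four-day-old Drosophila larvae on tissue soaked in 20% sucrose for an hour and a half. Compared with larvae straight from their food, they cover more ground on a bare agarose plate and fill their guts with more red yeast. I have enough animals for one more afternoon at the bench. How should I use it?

Put sucrose-treated larvae on plain water for 15 minutes, then track them beside fed animals and others kept on the sugar. Avoid soaking any group during rinsing.

Your treatment also makes larvae thirsty, so that they drink about double the usual amount, and red guts cannot reveal which need drives movement. Expect water to bring crawling back to about normal although protein is still missing. If so, retitle the poster around water balance. Repeat the yeast assay after water as well, and give appetite its own conclusion, because the two behaviors can have different causes.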